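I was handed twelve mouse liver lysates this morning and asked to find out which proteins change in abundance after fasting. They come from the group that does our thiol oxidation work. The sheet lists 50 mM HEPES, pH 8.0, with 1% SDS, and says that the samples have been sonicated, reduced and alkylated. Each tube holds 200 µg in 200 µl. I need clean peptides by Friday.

I should run our routine SP3 cleanup exactly as written. Given who sent these, I did stop to consider the buffer. Redox samples often arrive in MES at pH 6.0, below the range most protocols recommend, and people then want to neutralise them for fear that the protein will stay dissolved. That adjustment is needless, since ethanol still brings about nine tenths or more onto the beads. But this sheet says pH 8.0. These lysates are already in the conventional range, so the question never comes up.

I will add 40 µl of carboxylate magnetic beads at 50 µg/µl to each tube and mix for five minutes. Next come 400 µl of absolute ethanol, five minutes of shaking and two on the magnet. After two washes in 80% ethanol, I will digest in 50 mM HEPES, pH 7.7, with trypsin and Lys-C at 2 µg apiece, then pool the digest with a second elution. As always, I will hold on to the supernatants until I have measured the peptides.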